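A protein fragment of 200 residues can sit with a kinase and pick up no detectable phosphate, while a 120-residue piece from inside it labels strongly. The target is present in both. Possibly the longer fragment, made in bacteria, folds wrongly and hides it.

Now take an RNA and shorten it in stages, looking for its folded core. The fold can be correct, then go wrong, then come right again as you keep cutting. Probably the middle cuts leave loose strands that pair where they shouldn't.

In both cases, function dips and then recovers as material is removed. Keep that dip in mind as we visit the animal house.

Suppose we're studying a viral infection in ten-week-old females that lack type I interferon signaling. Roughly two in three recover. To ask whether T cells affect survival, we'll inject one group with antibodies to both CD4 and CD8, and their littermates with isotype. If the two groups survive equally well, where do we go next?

We have two endpoints, and we're tempted to draw a flat line between them. But a dip lies in the middle, where leftover parts can interfere. Our controls are the full-length molecule, and our treated mice are the shortest piece. The awkward middle fragments are mice with just one subset, and we haven't made any. We could announce that T cells don't matter and miss two serious effects.

Mice deprived of both subsets really can survive better than mice deprived of one. The molecules don't tell us why, and neither can anyone yet. Several other models show no dip, so we have to look in ours.

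Next, then, and ideally from the beginning, run isotype, anti-CD4, anti-CD8 and both side by side. Allow 25 each to detect survival falling to 20%, or 70–80 for a fall to 40%. Keep depleting, weigh every day, and measure tissue virus around week three before you dismiss T cells.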